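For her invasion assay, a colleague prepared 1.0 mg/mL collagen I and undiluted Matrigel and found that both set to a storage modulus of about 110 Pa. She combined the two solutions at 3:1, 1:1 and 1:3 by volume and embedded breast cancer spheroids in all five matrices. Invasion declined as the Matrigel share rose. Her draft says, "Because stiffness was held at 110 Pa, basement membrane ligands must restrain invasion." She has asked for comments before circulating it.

The claim of constant stiffness is unsupported, because only the pure gels were measured. Mixing dilutes both networks, and halving collagen cuts its modulus roughly four- to eightfold. Matrigel may also disrupt fibril connections. Expect stiffness to hold near 25% Matrigel but fall below both pure gels at 50% and 75%, where only 0.50 and 0.25 mg/mL collagen remain. Evidence for this pattern is limited, so she should locate the dip herself.

She should set each blend on the rheometer for 30 minutes at 37 °C and read G′ at 1 Hz and 1% strain, in triplicate with one Matrigel lot. A provisional dilution-only baseline is 110(1−f)² + 110f² Pa, where f is the Matrigel fraction. Higher readings suggest reinforcement, and lower ones suggest interference. Confocal reflection images, compared with equally buffer-diluted collagen, will show whether fibrils are shorter or less branched.

In any softened blend, reduced invasion could reflect ligands, stiffness or connectivity. She should say so, then repeat with a stronger stock that fixes the final collagen concentration and measure again.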